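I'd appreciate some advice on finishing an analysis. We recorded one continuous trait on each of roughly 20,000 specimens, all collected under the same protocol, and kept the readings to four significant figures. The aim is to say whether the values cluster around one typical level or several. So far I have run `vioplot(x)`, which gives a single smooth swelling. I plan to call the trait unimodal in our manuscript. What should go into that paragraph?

Readings like yours often come from unlabelled subgroups, each scattered around its own mean. When two means are about 2.5 within-group standard deviations apart, the valley between them is shallow, and default `vioplot` can smooth it away even in a huge sample. Hold back the word "unimodal" and work through this plan.

1. Start with `diptest::dip.test(x)`. If p is small, you have evidence against one mode, regardless of your current figure.
2. Make a new figure using `DataVisualizations::MDplot` and cross-check it with `geom_violin`. Disregard minor wiggles and any density outside the observed range.
3. Add a normal curve with the median as its mean and IQR/1.349 as its standard deviation. A flatter top in your data suggests mixing but doesn't prove it.
4. Learn your detection limit by generating about 100 datasets of your size per setting, covering one group and pairs separated by 2 to 3 standard deviations. Analyse them identically. Expect unequal groups to need wider gaps.

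Your paragraph should identify the test and plotting function. If everything is negative, report "no evidence of multimodality" with that detection limit.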